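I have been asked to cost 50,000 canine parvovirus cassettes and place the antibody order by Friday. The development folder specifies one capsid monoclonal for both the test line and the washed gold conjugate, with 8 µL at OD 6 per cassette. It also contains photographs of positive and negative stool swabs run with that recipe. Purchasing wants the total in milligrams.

Multiplying up this recipe could buy antibody that weakens our line. Detector may cover the capsid's capture sites first, despite washing and repeated epitopes. Labs disagree, with some strips favoring OD 0.5 and others OD 4–6, so I must check ours.

I will cross 0.5–2 times the minimum salt-stable loading with OD 0.5–8, holding 8 µL constant and running duplicate weak stool positives and blanks. The strongest stable condition with clean blanks sets the order. Detector micrograms equal loading (µg/mL at OD 1) × OD × 0.008 × 50,000. I will divide by 1,000, then add capture antibody and wastage.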